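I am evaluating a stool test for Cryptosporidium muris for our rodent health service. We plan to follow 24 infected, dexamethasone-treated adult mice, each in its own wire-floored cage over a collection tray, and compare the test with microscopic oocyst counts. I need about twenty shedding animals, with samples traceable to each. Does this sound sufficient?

The collection cages could leave you short of positives. With the related C. parvum, nearly all dexamethasone-treated adults shed when living in fours, but only around six in ten may do so alone, and at far lower counts. A similar loss would leave you about fourteen shedders. That evidence is limited and may not carry over to C. muris, which infects the stomach, so check before committing.

Run a pilot from one shipment, randomly allocating mice to several cages of four or to your tray cages. Compare both the proportion shedding and the counts. Unless the lone animals shed reliably, use fours for the evaluation.

You can still trace every sample. Mark each mouse, stand it in a clean beaker for about ten minutes, collect its pellets and return it. Repeat this for every animal on several days.

Divide twenty by the pilot's shedding proportion, round up to whole cages and allow a margin. Account for mouse and cage when estimating agreement, and verify some microscopy results, negatives included, by quantitative PCR.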